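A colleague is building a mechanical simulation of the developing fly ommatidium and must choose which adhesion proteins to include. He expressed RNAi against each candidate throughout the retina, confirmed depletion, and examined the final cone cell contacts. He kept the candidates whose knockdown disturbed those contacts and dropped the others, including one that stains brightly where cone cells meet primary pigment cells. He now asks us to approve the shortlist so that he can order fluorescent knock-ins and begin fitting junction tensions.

Every rejected candidate was depleted from all retinal cells at once. That matters because the fate of a junction can depend on its adhesion relative to competing junctions. Lowering a protein everywhere may leave that relationship intact, even when lowering it in two cells would block the exchange. The shortlist could therefore omit an influential protein, and the fit could wrongly assign its contribution to tension. The candidate at the pigment cell boundary deserves particular attention, since a protein can act there without appearing at the remodeling junction.

Before ordering knock-ins, he should retest the discarded candidates by expressing the same hairpins in small, marked clones. In each ommatidium, he should map which of the four cone cells and two primary pigment cells express the RNAi.

The decisive step is to keep the configurations apart. Depletion in the separating pair, the joining pair, and the enclosing pair must be tallied separately, as must depletion in one or both members. A single average over all mosaic ommatidia could eliminate the same candidate again.

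At an age when controls have finished, he should record whether each cluster kept the old contact, stopped at a four-way vertex, completed the exchange, or sorted abnormally. The failure fraction for a configuration is its defective clusters divided by all its scored clusters. He should set that beside the fractions for unaffected ommatidia in the same eye and for his retina-wide knockdown, then check whether the vulnerable positions agree with the protein's location and with clones depleted of its binding partner.

Candidates with excess failures in mixed clusters belong in the model, with levels allowed to vary by cell. Those that stay normal across well-sampled configurations can be dropped more confidently, although RNAi may leave residual activity. The evidence for adhesion balance is narrow, and clones impose artificial differences, so any natural imbalance that drives his simulation should be labeled an assumption.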